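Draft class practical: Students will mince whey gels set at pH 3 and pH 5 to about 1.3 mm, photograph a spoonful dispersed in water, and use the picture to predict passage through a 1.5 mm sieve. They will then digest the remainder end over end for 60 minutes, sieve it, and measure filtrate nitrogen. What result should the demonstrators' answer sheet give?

Comments: The prediction is made from loose particles, but tested after they have spent an hour in contact. Given the chance, adhesive particles can combine, and a forecast based on single ones will then be too optimistic.

Students will predict similar passage for both gels. Expect essentially complete passage at pH 5, but nearer four fifths for the sticky pH 3 gel, probably because clumps outlast the tumbling. That figure rests on little evidence and depends on the mixing. Students may put the shortfall down to poor technique, since their photographs miss the size that the sieve encounters. Have them view undisturbed digesta first, and rehearse this untested addition before class.

1. Digest two tubes per gel, one for sieving and one for imaging.
2. Pour the imaging tube gently into a wide dish and photograph it at once, undiluted.
3. Tilt the dish, and measure pieces that move together as one object.
4. Dilute, disperse and photograph the same material again.
5. Compare area-weighted median diameters. Clumping should show as a larger drop on dispersal at pH 3 than at pH 5.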